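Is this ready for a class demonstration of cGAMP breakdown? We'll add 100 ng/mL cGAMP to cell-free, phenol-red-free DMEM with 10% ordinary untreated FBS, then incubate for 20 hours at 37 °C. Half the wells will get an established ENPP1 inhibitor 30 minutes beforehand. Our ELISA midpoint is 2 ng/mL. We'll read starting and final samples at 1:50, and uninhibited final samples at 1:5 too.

Best answer: You are relying on a supplement to provide an enzyme, which can go wrong when the supplement has been processed for some other purpose. An activity may vanish even though most protein stays. Charcoal-stripped FBS, often paired with phenol-red-free medium, can lack cGAMP-hydrolyzing activity for reasons unknown. With that serum, most cGAMP could survive in both groups, leaving the class no contrast to see.

But your FBS is untreated, and ordinary FBS is exactly the material known to contain soluble ENPP1 activity. Expect loss in the uninhibited wells and roughly the input concentration where inhibition is complete. Your 1:50 dilution puts the protected samples near the midpoint, and 1:5 allows for the loss in the others. Run it as written.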